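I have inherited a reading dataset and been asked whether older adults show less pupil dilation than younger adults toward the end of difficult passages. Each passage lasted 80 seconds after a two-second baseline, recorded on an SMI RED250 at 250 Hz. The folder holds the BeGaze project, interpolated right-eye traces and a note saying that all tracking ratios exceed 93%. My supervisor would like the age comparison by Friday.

Those ratios don't tell me whether the passage endings were measured. SMI doesn't deduct blink time, and its blinks seem to have no length cap, so a long dropout could now be an interpolated line. If that happened more in older readers, I could mistake it for an age effect.

I need the raw timestamps, diameters and labels first. I'll count positive, non-blink right-eye samples and divide by 250 for seconds, then by 80 for coverage. I'll check the endings separately too.

Provisionally, I'll discard passages with a blink above 5,000 ms, or whose baseline has fewer than 200 valid samples or a blink above 500 ms. After reviewing the remaining coverage, I'll strip 100 ms from either side of blinks, clean and recount.

How often this happens is poorly known, so I'll plot coverage against the ratio, look at both eyes in the outliers and revise my limits. Once I've tabulated exclusions by rule and median and minimum measured and usable seconds for each age group, I can compare dilation.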